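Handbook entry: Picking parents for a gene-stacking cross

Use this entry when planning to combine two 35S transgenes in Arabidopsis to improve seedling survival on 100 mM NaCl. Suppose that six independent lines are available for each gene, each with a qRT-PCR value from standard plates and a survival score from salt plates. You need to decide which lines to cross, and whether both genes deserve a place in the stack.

1. Measure expression with and without salt at the survival assay's stage and timing, using three biological replicates. Strong expressers on standard plates can lose much of their transcript under salt.
2. Calculate ΔCt = Ct(transgene) − mean Ct(salt-stable references) and retention = 2^−(salt ΔCt − control ΔCt). Values near one show steady expression.
3. Treat poor survival as inconclusive when transcript falls across lines beyond replicate variation, because the loss may hide protection.
4. Choose parents among lines that hold expression, trying those with the lowest salt ΔCt first.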